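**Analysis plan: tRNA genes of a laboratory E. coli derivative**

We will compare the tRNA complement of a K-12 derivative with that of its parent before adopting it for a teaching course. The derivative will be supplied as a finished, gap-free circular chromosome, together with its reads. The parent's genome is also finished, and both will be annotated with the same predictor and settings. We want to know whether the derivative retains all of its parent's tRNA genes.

A tRNA count reflects only the loci that reach the sequence being scanned. In K-12 drafts built from unpaired 400-base reads with Newbler and ordered with SynMap, about half fail to appear, nearly all of them from tandem clusters and rRNA operons at contig breaks. Such drafts need a reduced target and separate scans of the contigs and the ordered sequence.

Our chromosome is finished. It has no breaks at which loci could drop out and no unplaced contigs to be discarded, and the shared predictor settings remove differences in annotation method. The ordinary direct comparison therefore applies.

We will count the tRNA genes in each genome, tabulate them by anticodon, and match them by position in a whole-genome alignment, so that a gain cannot conceal a loss. Any discrepancy will be treated as a candidate biological change and confirmed in the reads.

The benchmark will be the parent's full count, with no allowance subtracted, and we will accept the derivative as complete if every parental locus is present.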